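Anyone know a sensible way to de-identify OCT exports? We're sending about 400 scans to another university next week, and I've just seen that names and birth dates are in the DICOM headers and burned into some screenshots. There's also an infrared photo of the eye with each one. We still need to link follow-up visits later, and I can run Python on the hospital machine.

I'd use pydicom on the hospital machine to make cleaned copies under random study IDs, and leave out the screenshots and infrared photos unless the recipients need them. Iris texture is a biometric identifier, so removing the name doesn't make those photos anonymous.

- Make a key linking each hospital number to a random ID, store it securely at the hospital, and reuse it for follow-ups. Don't simply hash names or hospital numbers, since those can be guessed.
- Keep only an approved list of tags, including those needed for decoding, pixel spacing and laterality, and check nested sequences too. The DICOM Basic Application Level Confidentiality Profile is your guide. Put the study ID in PatientName and PatientID, and replace birth date with age.
- Shift all of each patient's dates by one random offset, saved in the key, to preserve visit intervals. Replace study, series and instance UIDs consistently, including those in the file metadata.
- Remove private tags, then check that a scan still opens and measures correctly, because some OCT vendors store calibration or image data there.
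- If screenshots are essential, overwrite the text pixels with a solid block, using one mask per layout, and inspect every one.
- Rename files and folders, and look for embedded PDFs, thumbnails and copies of the infrared photo.

Try ten scans first and, once you're cleared to share, have the recipients confirm they can use them. After the full run, search the output for every original surname, hospital number and birth date, and page through the images for text.

If the cleaned files won't open, try the manufacturer's anonymised export and check it the same way, or send lossless TIFF stacks with a CSV of IDs, visits and scale.

Contact your data protection officer today, as approval may take longer than the script. Keeping a key makes the data pseudonymised, so you'll normally need a sharing agreement, ethics cover and an approved encrypted transfer route.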